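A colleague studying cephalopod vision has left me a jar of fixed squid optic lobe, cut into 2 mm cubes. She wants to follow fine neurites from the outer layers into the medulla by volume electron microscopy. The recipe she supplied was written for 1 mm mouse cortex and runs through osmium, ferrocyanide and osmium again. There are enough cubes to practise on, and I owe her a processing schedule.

The step I cannot calculate is the ferrocyanide soak. It can wash osmium out of the very outer layers she wants, and tissue left far too long at room temperature may disintegrate. Leaving it at 90 minutes could shortchange the medulla. Quadrupling it assumes that it behaves like osmium penetration.

Brain blocks this size can do well with 17–22 hours and then more osmium, though some labs report harm past about 12. The washout evidence comes from mouse, so I cannot assume either figure holds for squid.

A validated protocol for such cubes would settle things, and I would follow it without omissions. Otherwise, I will cut open one osmicated cube to check penetration, then put five more into buffered 2.5% ferrocyanide at room temperature, withdrawing them at 1.5, 6, 12, 18 and 24 hours. All will receive the same second osmium and embedding.

Under the electron microscope, I will reject times that leave faded edges, flaking surfaces or poorly outlined central neurites. She gets the briefest schedule that makes both regions traceable.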